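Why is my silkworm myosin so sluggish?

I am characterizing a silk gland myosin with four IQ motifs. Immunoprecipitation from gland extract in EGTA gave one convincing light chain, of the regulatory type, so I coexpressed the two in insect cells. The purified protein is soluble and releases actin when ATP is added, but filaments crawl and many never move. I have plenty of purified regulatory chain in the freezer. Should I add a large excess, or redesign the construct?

An immunoprecipitate contains whatever stayed attached while you washed, so it favors the light chain that dissociates most slowly. Neighboring IQ motifs can have different partners, and calmodulin can be lost entirely in EGTA even when the active motor needs it at most sites in that same buffer. Your neck may be partly bare. Flooding it with regulatory chain could hold the speed down, probably through competition for calmodulin's sites.

Start with add-back, since you can do that today. In EGTA gliding buffer, titrate calmodulin from 0 to about 10 µM. Titrate regulatory chain too, both alone and with calmodulin. Fit rising curves to v = v0 + (vmax − v0)C/(EC50 + C). Here C is the added concentration, v0 is the starting speed, vmax is the limiting speed and EC50 is the midpoint. A rise points to empty sites.

Alongside that, repeat the immunoprecipitation in 1 mM calcium and in 1 mM EGTA, using bait without IQ motifs as a control. Calmodulin may show up only with calcium, and it deserves testing even if it never does. Keep calcium out of the motility buffer, where it can slow myosins or strip their calmodulin.

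Next, remake the motor with both chains coexpressed and free calmodulin in the purification buffers. If calmodulin rescues and extra regulatory chain interferes, leave your freezer stock alone and supplement assays only with saturating calmodulin.

To establish composition, coexpress each motif on a soluble carrier with each chain. Stoichiometric copurification marks a tight site, though negatives are inconclusive. Pellet the motor with actin and quantify the chain ratio against purified standards of each, avoiding albumin-based heavy-chain estimates. Get the total from the complex's mass, using gentle crosslinking in a glycerol gradient followed by size exclusion with multiangle light scattering. Finally, check for IQ-dependent recruitment in gland cells, because fast gliding does not prove native composition.

If the neck proves full and add-back does nothing, skip supplementation and examine the construct or its surface attachment.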